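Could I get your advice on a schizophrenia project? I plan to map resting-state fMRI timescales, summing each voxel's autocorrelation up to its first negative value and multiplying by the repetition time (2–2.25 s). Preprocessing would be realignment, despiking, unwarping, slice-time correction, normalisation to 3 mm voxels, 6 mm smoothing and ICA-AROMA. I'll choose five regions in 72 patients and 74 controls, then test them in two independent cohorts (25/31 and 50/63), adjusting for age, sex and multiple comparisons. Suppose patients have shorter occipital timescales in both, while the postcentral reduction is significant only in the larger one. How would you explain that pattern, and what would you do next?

Let's start with what we are measuring: how long the BOLD signal resembles its own past. Fast noise shortens that, so greater head motion in patients could mimic our result in every cohort. Despiking and ICA-AROMA reduce this risk, and residual motion would have to differ appreciably between groups and track occipital timescales to explain it. We can check that directly. The differing repetition times matter less, since they shift patients and controls together within a cohort.

Next, does the postcentral result really disagree between cohorts? Suppose the true effect is half a standard deviation. Before correction, we have roughly 45% power with 25/31 and 75% with 50/63, and less afterwards. Significance only in the larger cohort is therefore unsurprising.

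So we would read this as a replicated occipital reduction and a probable postcentral one that the smaller cohort lacked power to detect. That fits briefer integration in sensory cortex, although BOLD alone cannot separate neural from vascular causes. Next we would compare effect sizes and confidence intervals, pool the two replication cohorts without the discovery sample, and test for heterogeneity. We would then add framewise displacement as a covariate, examine medication dose and symptoms, and seek confirmation with EEG or MEG.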